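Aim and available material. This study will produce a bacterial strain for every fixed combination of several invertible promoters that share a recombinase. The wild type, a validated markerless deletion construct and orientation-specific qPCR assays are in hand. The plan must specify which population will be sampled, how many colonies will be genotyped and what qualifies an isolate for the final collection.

Sample from a deletant that has temporarily carried the recombinase on a replicating plasmid and then been cured. This choice matters more than screen size. Primary deletants tend to inherit the prevailing orientations, whereas plasmid supply can lift the wild-type bias and make scarce combinations accessible.

Curing will begin only when qPCR, run beside the deletant parent and wild type, shows substantial amounts of both orientations at every switch. This checkpoint is required because the effect has been shown for only one recombinase. Independent cultures will then be passaged without selection, and antibiotic-sensitive colonies will be typed.

The first batch will provide an estimate of p, the frequency of the rarest desired combination. For 95% probability of recovering it, the sample size will be n = ln(0.05)/ln(1 − p), rounded up. Equal frequencies will not be assumed, and combinations that never appear will be made by allelic exchange.

An isolate qualifies if it lacks both plasmid and intact recombinase gene, keeps one orientation per promoter after passage, and has had each switch sequenced. Several independent isolates will be banked per combination.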